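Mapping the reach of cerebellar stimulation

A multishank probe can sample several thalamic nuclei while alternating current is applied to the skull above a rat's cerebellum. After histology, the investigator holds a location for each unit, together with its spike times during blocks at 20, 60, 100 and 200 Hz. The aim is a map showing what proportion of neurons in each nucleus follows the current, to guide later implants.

The map is only as good as the rule that defines a responder. A Rayleigh test on raw phases sums one vector per spike, so a neuron firing equally at two opposite phases appears unresponsive. Such firing is common downstream of the folded cerebellar cortex, particularly at effective frequencies, and a strongly driven nucleus could be drawn nearly blank.

Classify each unit separately in each block. Inspect its phase histogram, then obtain the locking values R1 = |mean(exp(iθ))| and R2 = |mean(exp(2iθ))| from its N phases. The second treats phases 180° apart as identical. Base the decision on max(R1, R2). Independent, unlocked spikes exceed 2.3/√N about 1% of the time, and 4.2/√N gives a cautious margin when several blocks are tested. For bursty units, estimate chance by rescoring with false periods unrelated to the stimulus or its harmonics.

Map the responding proportion at each frequency, and confirm that the ranking of nuclei survives other thresholds. Responders with R2 above R1 may be marked as bimodal, although this label describes their histograms and does not establish their connections.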